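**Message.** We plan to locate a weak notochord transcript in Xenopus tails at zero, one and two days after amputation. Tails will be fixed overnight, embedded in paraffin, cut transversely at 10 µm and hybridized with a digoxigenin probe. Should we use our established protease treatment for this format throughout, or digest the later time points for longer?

**Reply.** Use of fresh and healed tissue in one series raises the question of unequal reagent access, since a target that is shielded reads low. Chemical modification of a transporter's inner face, for instance, looks incomplete when too little reagent crosses the cell membrane.

That requires a barrier between reagent and target. Whole tails have one, because epithelium seals the cut notochord within a day, and they need longer digestion, washing and development to avoid false negatives. You, however, are slicing before you hybridize. The blade opens the notochord in every section, whatever the age of the wound.

Keep your established treatment for all three time points. Process the slides together with your usual sense controls, and develop them for the same time. The healed samples need no additional digestion.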